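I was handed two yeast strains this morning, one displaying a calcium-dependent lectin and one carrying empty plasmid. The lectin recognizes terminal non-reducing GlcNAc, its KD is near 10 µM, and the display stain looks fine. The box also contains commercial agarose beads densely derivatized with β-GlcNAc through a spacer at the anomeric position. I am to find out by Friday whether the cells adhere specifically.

My first question is whether a cell can reach several ligands at once. On plain chitin I would doubt it, because chain ends are sparse and may be buried, and I would partially digest with chitinase. These beads, though, carry individual GlcNAc residues on spacers, already presented as terminal sugars. Digestion has nothing to contribute, so I will rinse them and proceed.

I'll stain both strains, suspend them in medium containing 10 mM CaCl₂, and use three parts cells to one part beads. Each 200 µL sample gets 1 mL medium, an inversion and two minutes of incubation. Then I'll invert again, give the beads ten seconds to sink, pipette off the liquid and repeat that wash.

For each tube I'll tally attached and free cells across ten or so fields and report the attached share of those remaining. Yeast stuck only to other yeast won't count as bound. If attachment exceeds the empty-plasmid level and drops with free GlcNAc, I'll call it specific.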